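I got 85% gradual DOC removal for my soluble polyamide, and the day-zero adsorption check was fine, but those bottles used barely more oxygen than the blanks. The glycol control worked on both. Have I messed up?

Probably not. Your glycol control worked, so my best bet is that the polyamide, or fragments of it, is slowly sticking to the sludge or precipitating rather than biodegrading. A day-zero check only catches fast adsorption of the starting material.

First, check that your dose could give a clear oxygen signal. Degrading that much should consume very roughly 2 mg of oxygen per mg of carbon removed. If that would be lost in the blank scatter, repeat with less sludge and about 100 mg/L theoretical oxygen demand.

Otherwise, trust the oxygen result. Save the solids and extract them to look for polymer and fragments, alongside blank sludge and a spiked sample. Next time, run poisoned sludge and sludge-free bottles throughout. Loss in both suggests precipitation or sticking to glass, while loss only with sludge suggests adsorption. No loss in either doesn't rule it out, since sticky fragments may only form with live sludge.

For now, report 85% elimination, with biodegradation not demonstrated.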